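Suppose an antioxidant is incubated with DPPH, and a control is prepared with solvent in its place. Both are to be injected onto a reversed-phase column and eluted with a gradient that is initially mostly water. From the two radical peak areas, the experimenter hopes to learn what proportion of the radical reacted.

The gradient itself reduces an amount L of the starting concentration C. If the antioxidant removes S, the areas are proportional to C − L and C − L − S, giving apparent inhibition S/(C − L) instead of S/C. At customary micromolar levels, nothing may survive.

Hence C must dwarf L. To find where it does, chromatograph DPPH alone at 0.5–3 mM under your gradient, and follow the ratio of radical (517 nm) to reduced form (330 nm). Choose C on its plateau, with the detector unsaturated. Expect roughly 2.5 mM to serve, though only your own curve can confirm it.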